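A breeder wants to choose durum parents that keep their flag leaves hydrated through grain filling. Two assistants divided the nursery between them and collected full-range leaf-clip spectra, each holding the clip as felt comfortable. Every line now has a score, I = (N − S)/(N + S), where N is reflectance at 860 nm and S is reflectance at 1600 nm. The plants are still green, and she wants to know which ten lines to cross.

Rewrite the score as I = (q − 1)/(q + 1), which rises with q = N/S. Lower faces tend to have larger N and smaller S, so lines scanned underneath gain rank without gaining water. The strong water bands, at 1400 and 1900 nm, instead favour upper faces, suggesting that structure or composition drives the 1600 nm gap.

Before selecting, scan both faces and test whether I(lower) − I(upper) averages zero. Rank on one face, or on PROSPECT-fitted equivalent water thickness. Its apparent indifference to face rests on limited evidence, so test it likewise.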